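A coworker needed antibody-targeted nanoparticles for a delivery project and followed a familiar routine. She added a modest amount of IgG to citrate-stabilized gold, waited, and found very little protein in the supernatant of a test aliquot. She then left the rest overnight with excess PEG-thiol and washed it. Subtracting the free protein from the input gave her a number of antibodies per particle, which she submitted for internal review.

Her number could credit nearly bare PEG-coated particles with a full load of antibody, because it describes them before backfilling. Prolonged excess thiol and washing can reduce adsorbed IgG to undetectable amounts, although it arrived first and never saturated the gold. The thiol probably takes its place. My review asked for the following work.

Above all, she should attach the antibody through sulfur, which typically retains around half the input. This means reacting IgG overnight at 4 °C with 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate, at a linker-to-protein ratio of 2.5:1, in HEPES-buffered saline at pH 8.6. She should mix the product with bare gold for two hours at 4 °C. Ten IgGs per 25 nm particle is a starting point, adjusted to stay short of aggregation. Excess 5 kDa methoxy-PEG-thiol follows overnight at the same temperature, and then washing by centrifugation.

Unmodified IgG should go through everything in parallel. Reports on this loss conflict, and short or dilute thiol exposure may behave differently, so this control shows what happens in her hands. Assaying supernatants on both sides of the backfill will reveal when protein leaves.

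Next she should measure the finished material. Absorbance at 450 nm gives particle concentration, with a coefficient near 1.1 × 10⁹ M⁻¹ cm⁻¹ for 25 nm gold. After DTT stripping and 15 minutes in SDS at 95 °C, she should pellet the metal and run the supernatant on a fluorescently stained gel. Both free and PEGylated standards are needed because they migrate differently. Five IgGs per particle would supply about 1.2 µg from 10¹² particles.

The figure to report is (protein mass / protein molar mass) / moles of particles. For a blank lane, the weakest visible standard sets an upper limit. Lastly, she should confirm binding on cells against PEG-only particles, as soluble-receptor tests can overstate performance.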